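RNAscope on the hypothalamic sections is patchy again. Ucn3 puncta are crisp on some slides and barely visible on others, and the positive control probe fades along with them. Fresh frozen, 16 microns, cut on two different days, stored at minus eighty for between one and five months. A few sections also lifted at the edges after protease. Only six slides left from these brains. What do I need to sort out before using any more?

Since the positive control fades too, the problem is RNA quality or pretreatment rather than the Ucn3 probe. My best bet is a handling difference between the cutting days, such as sections thawing or collecting condensation. Inconsistent fixation or digestion comes next, and the lifting suggests underfixation or too much protease. Storage may contribute, since ACD recommends using sections within three months.

First, sort your existing images by cutting day, storage time, brain and staining run. Fading that follows the run points to processing, while the other patterns implicate the tissue. Ragged or hollow nuclei on DAPI suggest overdigestion.

Then optimise on spare tissue with positive and negative control probes. Move slides straight from dry ice into fresh, cold 4% PFA for an hour, dehydrate, and dry fully before drawing the barrier. Compare 15 and 30 minutes of Protease IV at room temperature. Use Superfrost Plus slides, wash gently, and never let sections dry after protease. If they still lift, add a 30 minute bake at 37°C after dehydration.

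Once that works, try one of the six from the worst batch, with Ucn3 and controls on separately ringed sections. If the positive control is strong, run the other five together. If it stays weak, the RNA has probably degraded, so keep that batch for localisation only and quantify from new brains.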